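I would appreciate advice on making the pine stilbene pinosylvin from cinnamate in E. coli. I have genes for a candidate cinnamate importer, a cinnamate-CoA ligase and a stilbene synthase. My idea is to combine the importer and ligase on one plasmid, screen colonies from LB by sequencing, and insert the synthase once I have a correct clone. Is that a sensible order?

I would include the synthase in the first assembly, because it consumes cinnamoyl-CoA and releases CoA.

My reason comes from benzoate. In E. coli on rich medium, the transporter BenK and a CoA-activating enzyme clone individually but give no correct clones together, even without added substrate. Larger plasmids that include consuming enzymes can be built, probably because they recycle trapped CoA. It isn't established that cinnamate behaves this way, or how fast a consumer must be, but your order makes everything depend on the same sort of intermediate.

Redraw the route so that no essential plasmid has importer and ligase without synthase. To find out whether this helps, assemble the two-gene and three-gene versions in parallel, keeping the vector, competent cells and uninduced LB the same. Compare the proportions with correct sequences.

Next, assay cinnamoyl-CoA formation and see whether cinnamate slows growth more than in an importer-free control, since harmful constructs select for disabled genes. Make the three-gene plasmid your main build, and start production trials with a clone that has both functions.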